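It is easy to assume that two batches of peptide–mRNA particles made to one recipe are equally toxic to cells. Yet a batch refrigerated for weeks can be gentler, probably because free peptide gradually joins the particles or sticks to the tube. An assay reports what a mixture has become, which may differ from what was prepared.

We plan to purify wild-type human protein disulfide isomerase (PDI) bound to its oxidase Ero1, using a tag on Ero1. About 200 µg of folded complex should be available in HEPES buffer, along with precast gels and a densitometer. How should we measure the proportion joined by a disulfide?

Here a bond must survive analysis beside a group able to break it. While such neighbours remain active, the original species dwindles and its products accumulate.

Like the free peptide, PDI's second active-site cysteine can alter the sample after preparation. This resolving cysteine apparently hides from the usual blocker, N-ethylmaleimide (NEM), then cuts the link on unfolding, making a covalent complex look largely noncovalent. Because the trigger seems to be denaturation, comparing fresh and aged batches would miss it. Use independent checks:

1. After affinity purification and size exclusion, determine the partners' molar ratio on a reducing gel.
2. Prepare a second complex with PDI's resolving Cys400 replaced by alanine.
3. Give both 20 mM NEM for 10 minutes at room temperature, then heat in nonreducing SDS buffer at 95°C for 5 minutes.
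4. Confirm that the linked bands migrate alike, and compare monomer intensities with equally loaded reduced samples.
5. Record wild-type linkage as a lower bound, alongside the ratio and the mutant's linkage.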